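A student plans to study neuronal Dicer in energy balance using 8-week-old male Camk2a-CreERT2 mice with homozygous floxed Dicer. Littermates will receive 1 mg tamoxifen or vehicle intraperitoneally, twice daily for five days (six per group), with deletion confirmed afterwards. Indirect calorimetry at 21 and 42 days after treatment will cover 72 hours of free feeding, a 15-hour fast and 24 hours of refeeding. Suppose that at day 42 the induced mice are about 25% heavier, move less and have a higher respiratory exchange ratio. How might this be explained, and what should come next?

Besides Dicer loss, the groups differ in tamoxifen exposure, which vehicle cannot cancel. Tamoxifen can alter feeding, fat mass and activity, but its main effect is transient weight loss, sometimes with a modest fat rebound. Residual effects could colour day 21. Explaining day 42 would require a 25% overshoot, roughly 6–7 g, weeks after the drug has largely cleared, which is unlikely.

The groups also differ in size. Dividing energy expenditure by body weight would make fatter mice look hypometabolic, because fat consumes little oxygen. However, mass cancels in the respiratory exchange ratio, and neither weight nor activity depends on that normalization.

The likeliest explanation is therefore that Dicer loss depletes microRNAs in forebrain neurons, plausibly including hypothalamic feeding circuits, causing overeating and obesity. The higher ratio fits carbohydrate oxidation and lipogenesis during an energy surplus, while inactivity could be a contributor or a consequence.

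Next steps are to measure food intake and body composition, check whether day 21 changes precede the gain, and see whether the ratio difference shrinks during fasting. Pair-feeding would test whether overeating is sufficient, with expenditure analysed using mass as a covariate. That cohort can include tamoxifen-treated Cre-negative littermates as confirmation, followed by regional deletion and expression profiling to locate the circuit.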